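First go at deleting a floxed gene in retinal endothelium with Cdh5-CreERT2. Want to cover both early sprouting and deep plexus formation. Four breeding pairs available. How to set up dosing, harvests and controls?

I'd use two schedules. For early sprouting, give each pup 50 µg tamoxifen daily on P1 to P3 and harvest at P6. For the deep plexus, give 100 µg daily on P5 to P7 and harvest at P12. Vessels start diving around P7 to P8, so later dosing helps separate a deep plexus defect from the consequences of a stunted superficial layer. Add P15 later if you need to distinguish delay from failure.

Make tamoxifen at 2 mg/mL in corn oil, protected from light. With a 30G needle, inject 25 µL into the milk spot for the early schedule and 50 µL intraperitoneally for the later one. Pause before withdrawing to limit leakage. If you need tighter timing, use 4-hydroxytamoxifen.

Cross flox/flox males carrying one copy of Cdh5-CreERT2 to flox/flox females, and inject every pup, giving half mutants and half littermate controls. Also run tamoxifen-treated Cre-positive pups without the floxed allele, since activated CreERT2 can itself impair retinal angiogenesis. I'd devote three pairs to the main cross and, genotypes permitting, one to that control. Assign whole litters to one schedule, starting with P6, and aim for six to eight pups per genotype from at least three litters. Expect two or three breeding rounds.

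Fix eyes in 4% PFA for one to two hours on ice, dissect, and stain with isolectin B4 or CD31, plus ERG. Measure radial outgrowth, branching and tip sprouts at P6, and diving sprouts and coverage of each layer from confocal stacks at P12. Score blind, count each pup as one replicate, and record weights, because runts have delayed vessels.

Use the second eye from your first litters to confirm deletion by immunostaining or qPCR on sorted endothelium, as a reporter alone doesn't prove your gene is gone. If deletion is weak, add a fourth dose or double the early doses, matching this in your Cre controls.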